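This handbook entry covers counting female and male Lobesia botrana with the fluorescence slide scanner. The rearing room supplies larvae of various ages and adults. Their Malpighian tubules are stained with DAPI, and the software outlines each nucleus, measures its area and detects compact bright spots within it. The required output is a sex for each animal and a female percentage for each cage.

Most users first select the biggest nuclei and require one large spot for a female call. That setting loses females, because their W chromosome body is distinct in third instars, minute or missing in large fifth-instar nuclei, and fragmented in adults. Better optics cannot ensure that a compact body is there.

1. Request third instars and log every animal's stage, because age matters more than exposure settings.
2. Sex late larvae by their gonads and adults by their genitalia, since a failed spot search cannot establish a male.
3. Scan independently sexed controls of each stage blindly. The stage pattern is only qualitatively known, so your stain and thresholds need their own check.
4. Include many nuclei and accept consistent small bodies, or several fragments in adults, because both occur in females.
5. Allow automatic male calls only at stages where control females are reliably detected. Mark other negatives undetermined unless anatomy settles them.
6. For F females and U undetermined among N animals, report F/N to (F+U)/N. Deleting undetermined animals would remove males and inflate the female percentage.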